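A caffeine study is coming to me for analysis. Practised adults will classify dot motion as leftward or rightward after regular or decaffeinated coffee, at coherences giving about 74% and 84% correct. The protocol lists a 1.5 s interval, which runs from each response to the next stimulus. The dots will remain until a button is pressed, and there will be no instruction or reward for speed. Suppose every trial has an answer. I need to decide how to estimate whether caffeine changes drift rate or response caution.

The 1.5 s figure makes me pause, because a practised response deadline of that length can change behaviour in this task. Estimated accuracy can end up near chance at the limit, regardless of difficulty, with scarcely any misses. A shrinking evidence requirement could explain that, and so could guessing as time runs out. Reports from different labs don't all agree, so for such a design I would examine omissions and late accuracy before choosing a model.

But this interval starts after the answer. Nothing expires while someone is deciding, and nobody is being asked to hurry. A complete set of responses would just reflect that the program waits. I have no time point at which accuracy ought to be forced to chance, so my usual workflow applies.

1. I will screen for anticipations and obvious interruptions, using rules set beforehand and applied equally to both drinks. If I impose an upper cutoff, simple truncation will handle it correctly, since participants never experience it.
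2. I will summarize accuracy and response time quantiles by person, drink and coherence.
3. I will fit a fixed-bound diffusion model to choices and times together. Drift will depend on coherence and drink, while bound and non-decision time can depend on drink. I will include trial-to-trial drift variability, which lets errors be slower than correct answers.
4. I will simulate from the fitted parameters and compare the output with observed accuracy and with the timing of correct and error responses.
5. I will calculate each person's difference between drinks for drift and bound, and give the mean differences with confidence intervals.

Nothing in this protocol calls for estimating accuracy at a deadline. Provided the ordinary fit checks pass, I will base the caffeine comparison on the fixed-bound estimates.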